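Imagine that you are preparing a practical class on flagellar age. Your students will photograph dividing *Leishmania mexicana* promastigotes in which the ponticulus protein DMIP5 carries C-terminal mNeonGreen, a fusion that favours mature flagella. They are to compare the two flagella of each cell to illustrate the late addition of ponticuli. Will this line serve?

You would be right to hesitate in procyclic *Trypanosoma brucei*, where C-terminal tags disrupt the old-flagellum preference of two ponticulus proteins and can hide their late arrival. But look at our organism and protein. This *Leishmania* fusion keeps its preference, so the pattern we want to show is intact. And mNeonGreen matures quickly, which avoids the false delay a slow fluorophore can create.

Have the students subtract background, calculate intensity per unit length, and divide new by old. Use the line as it is, and read low ratios as late addition.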